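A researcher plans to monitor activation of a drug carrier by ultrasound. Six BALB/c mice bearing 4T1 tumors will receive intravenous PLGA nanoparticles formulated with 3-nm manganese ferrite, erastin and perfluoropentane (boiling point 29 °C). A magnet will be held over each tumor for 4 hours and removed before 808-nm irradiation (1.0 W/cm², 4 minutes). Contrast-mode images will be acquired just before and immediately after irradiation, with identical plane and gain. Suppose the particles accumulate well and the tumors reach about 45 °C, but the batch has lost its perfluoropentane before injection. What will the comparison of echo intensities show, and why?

Contrast mode detects the nonlinear echoes of oscillating gas bubbles and suppresses the largely linear echoes of tissue. In an intact particle, the ferrite absorbs light and its heat vaporizes the perfluoropentane, creating a strongly echogenic microbubble. This batch still heats the tumor but has no volatile core to vaporize.

Could heating tissue loaded with polymer and ferrite brighten the image anyway? That would require another source of gas or a major structural change. At 45 °C, tissue is far from boiling, and a few minutes is too short to coagulate it. Warming slightly alters sound speed and backscatter, but these are small, linear effects that contrast mode largely rejects. The PLGA may soften, yet the particles remain far smaller than the ultrasound wavelength and scatter negligibly. They are also already present in the baseline image, which is taken at the same plane and gain.

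Echo intensity will therefore be essentially the same before and after irradiation in the six mice, despite good accumulation and heating, because no microbubbles form.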